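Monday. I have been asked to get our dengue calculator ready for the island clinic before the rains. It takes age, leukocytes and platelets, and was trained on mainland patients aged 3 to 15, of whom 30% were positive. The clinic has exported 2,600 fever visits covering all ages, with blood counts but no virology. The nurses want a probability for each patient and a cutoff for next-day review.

First I will restrict the calculator to ages 3 to 15. In a population that includes adults it might rank little better than chance, and no prevalence correction fixes ranking.

The number everything depends on is the island's prevalence, π. Could I squeeze it out of the export with expectation-maximisation (EM)? Only if island cases resemble mainland cases closely, and likewise the non-cases. Different competing fevers or later presentation could be read as extra dengue. Even with broadly similar counts, EM can run high by around a fifth, and confusion-matrix inversion shares the weakness. Bootstrapping would just repeat the bias. The plain mean prediction may be less biased, but it leans towards our 30% and could be far out at this particular clinic.

So my main request is for diagnoses. With no laboratory records to use, I will ask for confirmatory tests on consecutive eligible children, including low scorers. For a 95% margin d, I need n = 3.84π(1 − π)/d². Taking the worst case of π = 0.5 and d = 0.07 gives 196 children.

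Until then, I will label the probabilities uncalibrated, use their mean as a rough guess, and see whether prevalences from 10% to 60% change who gets recalled. EM can be a sensitivity analysis.

Once results arrive, I will turn each prediction p into q using logit(q) = logit(p) + logit(π) − logit(0.30), with logit(x) = ln[x/(1 − x)].

Even the right prevalence does not always help, and the evidence comes from simple models in one region. I will therefore compare deviance and calibration plots before and after, ideally on further confirmed children. If calibration is still poor, I will refit the intercept and slope on logit(p), or retrain.

Finally, I will set the cutoff with the nurses using island results, and book another round of testing for when the season turns.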